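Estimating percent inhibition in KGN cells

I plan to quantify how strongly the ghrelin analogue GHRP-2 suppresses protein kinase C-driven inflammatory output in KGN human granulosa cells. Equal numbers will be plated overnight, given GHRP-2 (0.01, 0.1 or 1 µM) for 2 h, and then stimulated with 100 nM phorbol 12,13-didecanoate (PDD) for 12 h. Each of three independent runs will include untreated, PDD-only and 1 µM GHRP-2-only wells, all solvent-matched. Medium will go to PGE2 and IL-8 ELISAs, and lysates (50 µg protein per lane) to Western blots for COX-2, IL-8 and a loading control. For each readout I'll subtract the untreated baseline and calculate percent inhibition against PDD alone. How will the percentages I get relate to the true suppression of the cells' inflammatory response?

Your calculation measures the fraction of the PDD-induced increase that GHRP-2 removes, so the question is whether anything else in the procedure changes that fraction.

Toxicity could do so, because fewer living cells would release less PGE2 and IL-8. To mimic 50% inhibition, though, GHRP-2 would have to eliminate something approaching half the productive cells within 14 hours, beyond any effect of PDD itself. That is unlikely for this small receptor agonist at 1 µM or less. Your peptide-only wells would reveal gross toxicity, and substantial detachment with the combination would lower the protein yields you already measure. Simple cell loss also would not explain less COX-2 per 50 µg of lysate.

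The solvent, plastic and medium could contribute too. Solvent effects are matched, and although lipophilic PDD can bind plastic and serum proteins, it should do so equally in all stimulated wells. Constant ELISA background from the medium cancels on subtraction, and the peptide has no evident reason to interfere with either antibody assay. Some peptide adsorption at 0.01 µM might slightly reduce apparent potency, without distorting the suppression actually measured.

Finally, separating medium from cells divides IL-8 into two pools. The lysate holds what has yet to be secreted, while the medium holds accumulated output. Altered secretion could mislead you if you measured only one, but you are measuring both.

Your percentages should therefore be reasonable estimates of the true suppression of each PDD-induced readout, with no large systematic bias expected, provided that induction is clear and the signals are within each assay's working range. They need not match one another, since the ELISAs reflect accumulation over the incubation and the blots reflect abundance at 12 hours. Report them separately, using the ELISAs as your main quantitative measures and the blots as semiquantitative support.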